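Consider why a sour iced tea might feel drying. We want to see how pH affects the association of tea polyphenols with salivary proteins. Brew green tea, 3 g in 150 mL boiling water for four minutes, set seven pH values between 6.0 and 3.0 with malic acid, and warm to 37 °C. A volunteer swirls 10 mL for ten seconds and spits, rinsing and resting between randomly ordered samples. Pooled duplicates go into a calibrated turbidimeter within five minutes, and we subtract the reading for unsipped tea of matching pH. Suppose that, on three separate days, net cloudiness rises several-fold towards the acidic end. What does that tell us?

Turbidity assays of tannin binding were developed on fixed amounts of protein in buffer. They assume that the protein stays clear without polyphenol, and that its quantity and the pH are controlled. A mouthful of tea meets these conditions only approximately.

Acid alone can aggregate salivary proteins, and the unsipped blank cannot correct for this. However, roughly 1 mL of saliva in 10 mL of tea gives only about 0.1–0.2 mg/mL protein, much of it acid-soluble. Its haze should be faint beside that produced by strong tea, which supplies roughly ten times as much polyphenol as there is protein. Acid precipitation would have to rival tannin precipitation to explain the trend, which is unlikely.

Sourness also stimulates salivation, supplying more protein. Over ten seconds, though, this adds perhaps a few tenths of a millilitre to the roughly 0.8 mL already present. That could steepen the trend but falls short of a several-fold change. Salivary bicarbonate will raise the pH somewhat, shifting the curve without reversing its order.

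The likeliest reading is therefore that acidity promotes aggregation of tea polyphenols with this volunteer's salivary proteins, plausibly by reducing charge repulsion between complexes. This fits greater dryness through loss of lubrication, although cloudiness measures neither binding affinity nor sensation. Recording the expectorate's mass and pH, and swirling matching malic acid solutions without tea, would quantify the smaller contributions.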